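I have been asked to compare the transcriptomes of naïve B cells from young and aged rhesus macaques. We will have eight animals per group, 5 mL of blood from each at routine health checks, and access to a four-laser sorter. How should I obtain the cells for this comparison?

Whatever I choose, surface appearance will stand in for a cell's history. Where the two disagree more often in one group, differences in membership pass for differences within cells. Older animals might have more memory cells inside a naïve gate, which I would mistake for naïve cells ageing.

I can only suspect this in macaques, and human findings vary between labs. The IgD+ CD27− gate can contain around 30% non-naïve cells (including memory cells), shifting with disease, when applied computationally to sequencing-based protein data (CITE-seq). For unknown reasons, the few healthy fluorescence sorts examined look roughly 95% unmutated.

I will sort conventionally with macaque-validated antibodies. Because reanalysing those markers cannot establish identity, I will compare receptor mutations across animals, using good germline references so that inherited variants aren't scored as mutations. Further CD20, CD21 and CD24 gates must await demonstrated contamination. They discard cells, rest on human computational data alone, and leave disease confounding intact.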